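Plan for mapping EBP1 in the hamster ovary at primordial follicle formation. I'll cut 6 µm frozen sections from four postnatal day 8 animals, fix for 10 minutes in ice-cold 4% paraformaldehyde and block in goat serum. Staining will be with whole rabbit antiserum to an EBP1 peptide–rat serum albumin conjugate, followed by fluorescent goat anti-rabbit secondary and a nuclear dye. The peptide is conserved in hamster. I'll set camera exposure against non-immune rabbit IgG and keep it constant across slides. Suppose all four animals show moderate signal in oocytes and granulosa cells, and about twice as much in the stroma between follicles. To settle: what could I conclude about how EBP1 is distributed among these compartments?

Think about what the antibodies meet when they land on the section. The rabbit was immunized with rat serum albumin as well as your peptide, so the whole antiserum very likely contains anti-albumin antibodies. Hamster albumin is closely related to rat albumin and should bind many of them.

Now follow that albumin. In the living pup it fills the vessels and continually seeps into the fluid between stromal cells. Freezing stops it there. Some escapes as the section thaws and enters fixative, but paraformaldehyde crosslinks much of the remainder to the surrounding matrix. When the antiserum arrives, this abundant protein is waiting mainly in the stroma, with less around granulosa cells and little inside oocytes. It would only have to supply half the stromal signal to create your entire twofold difference, which is quite plausible.

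Your controls would not reveal this. Goat serum may absorb antibodies that recognize widely shared albumin epitopes, but it will leave those that prefer rodent albumin. Non-immune IgG lacks the anti-carrier antibodies, so it will look reassuringly dark. All four animals contain albumin, so all four would reproduce the artefact.

You could therefore conclude only that the antiserum stains stroma more strongly. The stromal excess is likely to be substantially albumin, and EBP1 could be equally or more abundant in the follicles. The oocyte and granulosa signal is more credible, but still needs validation. Before mapping, affinity-purify the antibody on peptide attached to an unrelated support, or absorb the serum with rat albumin and confirm that it no longer recognizes hamster serum on a blot. Then compare adjacent sections with and without competition by free peptide, since the conjugate would block both antibody populations. Compare compartments using only the cellular signal that survives albumin absorption and disappears with free peptide.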